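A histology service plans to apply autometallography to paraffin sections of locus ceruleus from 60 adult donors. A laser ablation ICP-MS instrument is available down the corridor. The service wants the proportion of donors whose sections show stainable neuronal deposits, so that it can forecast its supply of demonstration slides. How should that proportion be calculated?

Grains arise where the developer builds on certain inorganic deposits, whereas a map records an element in any form above its detection limit. The two therefore count different things. A count of metal carriers would need both, because roughly half or more of unstained cases in this tissue map silver, mercury or bismuth.

Here the quantity wanted is stainability itself. A donor who mapped positive without grains would still supply no demonstration slide, leaving the numerator unchanged. Use the stain alone, and divide the number of stained donors by 60.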